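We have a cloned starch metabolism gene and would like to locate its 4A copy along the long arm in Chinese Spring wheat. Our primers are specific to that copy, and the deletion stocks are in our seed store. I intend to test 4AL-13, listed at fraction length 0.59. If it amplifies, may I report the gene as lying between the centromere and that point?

That band would not be enough. Line 4AL-13 retains sequence from near the arm's tip, so a distal gene can amplify in every replicate.

Run your primers across the 4AL deletion series together, with euploid, nulli-tetrasomic and arm-specific controls. Order the lines from many markers so that their losses nest, because published fraction lengths misorder several distal breakpoints. Report the gene as proximal only if 4AL-13 and all lines broken more distally retain it. If less deleted lines lack it and no reordering helps, locate your gene using those other lines.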